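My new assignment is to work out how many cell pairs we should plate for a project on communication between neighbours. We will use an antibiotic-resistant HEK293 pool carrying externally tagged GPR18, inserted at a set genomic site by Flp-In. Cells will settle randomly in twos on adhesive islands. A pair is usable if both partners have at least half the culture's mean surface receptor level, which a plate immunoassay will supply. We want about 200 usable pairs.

A plate reading sums unequal contributions. In HEK293 Flp-In pools, GPR18 differs widely between cells and is undetectable in some, so I can't count every pair as usable.

I'll stain the tag on chilled live cells, with untransfected parental cells defining background, and run flow cytometry. After subtracting background and zeroing negative values, I'll find the fraction q that is detectably positive and reaches half the mean of all cells. Random pairing makes the usable share q². I'll therefore plate about 200/q² pairs.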